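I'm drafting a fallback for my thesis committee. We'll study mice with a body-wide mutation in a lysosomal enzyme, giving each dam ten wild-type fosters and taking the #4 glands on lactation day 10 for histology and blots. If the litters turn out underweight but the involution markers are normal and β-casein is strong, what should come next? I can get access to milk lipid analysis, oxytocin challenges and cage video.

Each of those assumes that involution would already have been eliminated, and the elimination would rest on one of several parallel producers. Where producers can stop independently, checking one cannot clear the rest. Everything you do afterwards inherits that gap.

In your case, five gland pairs determine pup weight and you would have cleared only #4. If another pair had regressed, you might spend a year on lipids and behaviour, or mistake a consequence of scarce milk for its cause.

Thoracic #3 glands can lose most of their alveoli and show clear involution while the same animal's #4 has normal signalling and strong β-casein. We know this from just one mutant line, without a mechanism or any idea of its frequency. It is still enough to make a negative #4 inconclusive.

So put #3 in the main experiment, where it costs no extra mice. Record pup losses and teat use, photograph all five pairs, and weigh #3 and #4 separately. Fix one side and freeze the other, trimming muscle from #3 and the node from #4. Assess alveoli, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein in both, against controls from the same position. If #3 has regressed, consult the suckling records to see whether abandonment came first. If both positions are normal, proceed to your milk, oxytocin and video work.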